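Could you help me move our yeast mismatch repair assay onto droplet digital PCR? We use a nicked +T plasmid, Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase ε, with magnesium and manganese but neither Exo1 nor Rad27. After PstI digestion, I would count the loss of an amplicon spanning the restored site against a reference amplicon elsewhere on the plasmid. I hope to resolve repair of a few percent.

Build each run around a matched reaction missing just the polymerase ε. A broken template fails to amplify whether or not it was repaired. PstI cuts one strand of an uncorrected +T site, and a nearby nick in the other, for which Mlh1-Pms1 is the likely source, severs it. A substrate-only blank can miss this, so keep all the nicking proteins in your control.

Move to the less vulnerable CC mispair if you can. Process both reactions alike, report both uncorrected amplicon losses, and accept only a clear excess over the control as evidence of repair.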